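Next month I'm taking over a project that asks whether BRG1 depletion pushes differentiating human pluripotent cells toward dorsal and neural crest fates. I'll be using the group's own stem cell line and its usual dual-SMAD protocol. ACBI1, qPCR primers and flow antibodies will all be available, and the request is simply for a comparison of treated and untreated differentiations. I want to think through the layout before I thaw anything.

The biggest choice is when the first dose goes in. My instinct would be day 0, since ACBI1 works fast. Yet in monolayer neural induction that can leave crest and dorsal markers unchanged, where starting a day earlier raises them. I don't know whether our line behaves that way, so the first run should tell me.

I'll set up three groups: vehicle, ACBI1 from day −1, and ACBI1 from day 0. The early group gets 0.5 µM in maintenance medium for 24 hours while the other two get vehicle. At induction I'll save RNA and lysate from each, then plate them identically. Both drug groups get compound at plating and with each daily feed. On day 9 I'll compare PAX3 and MSX1 by qPCR.

If the early group responds more strongly, I'll adopt its schedule and test the saved RNA for ZIC1, SOX21 and FEZF1, to see whether the cells were already leaning toward neuroectoderm. Steady OCT4 and NANOG wouldn't answer that. If both groups rise equally, I can skip the extra day for this qPCR. If neither rises, I'll blot for BRG1 loss before making anything of the negative.

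Crest gets its own measurement in sister wells from all three groups. I'll co-stain on day 6 and count the NGFR-positive cells within the SOX2/PAX6 double-negative gate.

Should we later want the limits of the window, I'll shift the start with the end fixed, then shift the washout with the start fixed. To separate BRG1 from the other targets, SMARCA2 and PBRM1, I can use inducible SMARCA4 knockdown, with 1 µg/ml doxycycline beginning 72 hours ahead of induction and staying on.

If the thaw gives too few cells for three groups, I'll drop the day 0 group, pretreat for 24 hours and dose all the way through.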